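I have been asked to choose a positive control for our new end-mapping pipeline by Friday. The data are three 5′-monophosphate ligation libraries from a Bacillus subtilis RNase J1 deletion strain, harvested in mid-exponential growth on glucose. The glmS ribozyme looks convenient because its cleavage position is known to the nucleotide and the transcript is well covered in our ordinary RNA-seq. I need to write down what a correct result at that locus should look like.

I should expect the peak at +3, counting the first nucleotide after the cut as +1. Self-cleavage produces a 5′-hydroxyl that cannot be ligated, so +1 should be almost empty. The locus will still give a signal, because something unidentified in these cells takes off two nucleotides and leaves a monophosphate. If I demanded a match to the known cut, I would reject a working pipeline, or "fix" it by shifting every coordinate. I will set the test to +3 and request a kinase-treated library, which should reveal +1 too.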